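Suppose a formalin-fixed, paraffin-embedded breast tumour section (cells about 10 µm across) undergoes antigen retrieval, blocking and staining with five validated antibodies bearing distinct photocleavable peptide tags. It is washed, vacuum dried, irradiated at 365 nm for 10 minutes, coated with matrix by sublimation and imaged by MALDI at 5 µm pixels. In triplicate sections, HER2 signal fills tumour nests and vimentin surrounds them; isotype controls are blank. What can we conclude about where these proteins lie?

What you detect is the tag, so it helps to follow it from epitope to pixel. Through staining and washing, it is covalently attached to its antibody. Unbound antibody washes away, and the blank isotype controls argue against general sticking. Epitopes that retrieval fails to expose are missed, which weakens signal without moving it.

The vulnerable moment comes after cleavage, when the tag is a free peptide that could spread. However, you irradiate a dry section, and sublimation deposits matrix without solvent, so there is essentially no liquid to carry it. Condensation on a cold slide could cause local blurring, and the laser footprint or stage error could mix neighbouring pixels. I would roughly expect a few micrometres of blur, whereas swapping tumour and stroma would take displacements of tens of micrometres or more. Complementary patterns in three sections are hard to reconcile with that much movement.

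Some tag also stays behind, either uncleaved or poorly incorporated into the matrix, and ionisation efficiency differs between peptides and tissue regions. This prevents you from reading intensities as protein amounts, but suppression is very unlikely to create two opposite patterns that each fit the histology.

You can conclude that HER2 is concentrated in the tumour nests and vimentin in the surrounding stroma, where fibroblasts, vessels and immune cells would be expected to express it. With only about two pixels across a cell, filled nests are compatible with membranous HER2. The images support localisation to tissue compartments and approximately the cellular scale, but cannot separate membrane from cytoplasm.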